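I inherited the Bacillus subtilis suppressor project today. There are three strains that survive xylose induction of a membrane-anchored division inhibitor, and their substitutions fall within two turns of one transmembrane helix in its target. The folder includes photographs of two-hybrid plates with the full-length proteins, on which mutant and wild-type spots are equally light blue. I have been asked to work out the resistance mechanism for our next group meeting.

I will first image fluorescent inhibitor in native-locus mutants, counting how many independently marked division rings contain it and checking fusion integrity and abundance. Those blue spots cannot settle this, because full-length signals can survive a loss of recruitment. Then I will repeat the two-hybrid assay with just a stable segment that localizes by itself, if I can find one, alongside the whole inhibitor. Empty rings, weaker segment binding and normal length without inhibitor would support impaired recruitment. I will pursue activation or tolerance if recruitment persists or cells are short.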